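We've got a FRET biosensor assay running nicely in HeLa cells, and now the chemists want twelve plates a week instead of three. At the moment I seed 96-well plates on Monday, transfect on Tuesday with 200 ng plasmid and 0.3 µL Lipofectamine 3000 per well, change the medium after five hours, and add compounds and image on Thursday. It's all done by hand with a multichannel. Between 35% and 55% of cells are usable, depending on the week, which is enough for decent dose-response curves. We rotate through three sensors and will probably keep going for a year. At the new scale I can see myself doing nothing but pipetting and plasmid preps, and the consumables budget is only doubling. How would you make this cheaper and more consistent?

I'd make a stable HeLa pool for each sensor. Over a year, that removes nearly all the lipid, plasmid preps and medium changes, along with most of the weekly variation.

- Use piggyBac, because lentivirus can recombine the similar CFP and YFP sequences. Transfect a six-well dish at about 3:1 sensor to transposase plasmid, then select after 48 hours, typically with 1 to 2 µg/mL puromycin, confirmed by a kill curve.
- Sort for moderate expression of both fluorophores, and check dynamic range and reference compound EC50s against your current assay.
- Freeze plenty of early vials and thaw afresh every six to eight weeks to limit drift. If a sensor is toxic, make it doxycycline-inducible.

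Allow about six to eight weeks, including cloning. Meanwhile, transfect in bulk in flasks and replate the next day, which gives every plate the same population. Try halving the DNA, since 100 ng per well is more usual, and dropping the medium change, which Lipofectamine 3000 doesn't normally need. Test 50 and 20 ng too, with the same lipid volume and no carrier DNA, and keep the lowest dose that gives enough usable cells. That saves preps, and in lines that react strongly to foreign DNA it can even raise the positive fraction, though your HeLa may not show that gain. Large transfected batches can also be frozen as assay-ready aliquots, a good fallback if a pool fails.

If your imager takes 384-well plates, twelve plates become three. Either way, borrow a dispenser or buy an electronic multichannel, and ask the chemists to supply compounds already arrayed.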